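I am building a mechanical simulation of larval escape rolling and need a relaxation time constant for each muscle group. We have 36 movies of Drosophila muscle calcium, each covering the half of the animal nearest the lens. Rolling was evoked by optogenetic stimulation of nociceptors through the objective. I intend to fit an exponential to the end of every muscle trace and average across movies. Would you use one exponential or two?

First check which movies contain relaxation. Larvae roll toward the side receiving nociceptive input, so your stimulus should leave about four movies in five showing muscles contracting into the C-bend. Those traces end because the muscles blur together there, and fitting them would measure loss of visibility.

Fit only movies where the facing muscles lengthen out of the bend. You may have about six, but count them, since the proportion is not well established. For more, trigger rolling through the downstream Goro command neurons, which can provide both views. Then compare decay models.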